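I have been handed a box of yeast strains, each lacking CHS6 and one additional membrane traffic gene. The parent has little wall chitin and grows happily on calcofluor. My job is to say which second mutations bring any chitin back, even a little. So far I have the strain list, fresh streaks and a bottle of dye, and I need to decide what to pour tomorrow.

Small gains matter, so I should settle the medium first. YPD with 50 µg/mL could conceal them, and going to 100 could inhibit trafficking mutants whose chitin is unchanged. I will pour synthetic complete with 50 µg/mL, adding potassium phosphate, pH 7.0, to 70 mM beforehand so the dye stays dissolved. I will compare tenfold dilutions against chs6Δ, with and without dye. Support for this is thin, so I will first check that chs6Δ apl6Δ, a weak suppressor, is inhibited while chs6Δ apl1Δ is spared. Hits then need a chitin assay.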